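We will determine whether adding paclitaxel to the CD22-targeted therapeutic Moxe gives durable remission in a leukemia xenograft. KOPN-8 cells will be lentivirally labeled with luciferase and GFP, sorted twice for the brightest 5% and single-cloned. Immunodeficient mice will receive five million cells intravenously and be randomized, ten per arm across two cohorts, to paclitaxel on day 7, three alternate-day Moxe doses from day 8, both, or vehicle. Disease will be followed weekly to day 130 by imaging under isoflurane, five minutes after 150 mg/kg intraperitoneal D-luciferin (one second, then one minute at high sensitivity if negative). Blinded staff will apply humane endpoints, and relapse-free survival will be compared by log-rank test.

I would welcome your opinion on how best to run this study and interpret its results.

Run the study as planned. If combination mice remain imaging-negative and well at day 130 while those given Moxe alone relapse, you can conclude that adding paclitaxel gives durable remission in this model.

Could faint or lost luciferase signal disguise a marrow relapse? The leukemia would have to stay both dark and clinically silent for months. A twice-sorted, bright clone makes wholesale reporter loss unlikely, and the one-minute exposure checks for weak signal. A small deposit could escape one scan, but treatment ends on day 12, leaving about 17 weeks for it to grow. At a rough doubling time of a few days, that is ample, and even nonluminescent disease would bring mice to the blinded humane endpoints.

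Define the relapse threshold beforehand, count relapse, death or humane euthanasia as events, and stratify the log-rank test by cohort. Make combination versus Moxe the primary comparison, with the paclitaxel arm showing what that drug achieves alone. Report each arm's relapse-free fraction at day 130 with its confidence interval.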